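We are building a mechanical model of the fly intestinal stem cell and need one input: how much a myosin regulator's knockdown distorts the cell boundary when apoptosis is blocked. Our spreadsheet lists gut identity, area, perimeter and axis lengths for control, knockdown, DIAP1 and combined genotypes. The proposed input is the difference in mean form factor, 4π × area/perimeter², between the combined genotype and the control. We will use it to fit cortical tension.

Consider how each mean arises. Genotype g produces areas A with distribution p_g(A), and its cells of a given area have average form factor f_g(A). Therefore:

mean form factor = ∫ f_g(A) p_g(A) dA.

Larger cells are more convoluted, so f falls as A rises. DIAP1 alone can shift p toward larger areas. The proposed difference can therefore be negative even if the knockdown does nothing.

Using DIAP1 alone as the reference accounts for the transgene, but those two means may still mix different sizes. The curves may also have different slopes, so no single subtraction reliably corrects them. We must hold area fixed:

Δ(A) = f_combined(A) − f_DIAP1(A).

Estimate this with `form_factor ~ knockdown * DIAP1 * log(area) + (1|gut)`, evaluating contrasts at several areas well populated by both groups. Check aspect ratios, because elongation also lowers form factor.

Give the mechanical model Δ(A). Separately report unadjusted differences and any enlargement beyond DIAP1 alone, since growth may be a real knockdown effect. Evidence for both premises is limited, so check your own area histograms and shape-versus-area plots first.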